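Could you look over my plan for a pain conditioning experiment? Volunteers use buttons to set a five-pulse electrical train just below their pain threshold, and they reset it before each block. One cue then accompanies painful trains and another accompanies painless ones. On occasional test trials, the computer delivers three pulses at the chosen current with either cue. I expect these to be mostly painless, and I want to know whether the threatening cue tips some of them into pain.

Expect most of those test trains to hurt. A current people choose themselves can feel considerably worse when imposed, enough to outweigh both your below-threshold setting and the two dropped pulses. Resetting it will not remove this bias, and ratings can climb even while rising currents suggest habituation.

Pilot the real, unpredictable sequence, aiming for about half of test trials to be painful, averaged across cues. If more hurt, try two pulses or a lower calibration target. Both fixes are untested, so pilot again and confirm that the painful train still hurts.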